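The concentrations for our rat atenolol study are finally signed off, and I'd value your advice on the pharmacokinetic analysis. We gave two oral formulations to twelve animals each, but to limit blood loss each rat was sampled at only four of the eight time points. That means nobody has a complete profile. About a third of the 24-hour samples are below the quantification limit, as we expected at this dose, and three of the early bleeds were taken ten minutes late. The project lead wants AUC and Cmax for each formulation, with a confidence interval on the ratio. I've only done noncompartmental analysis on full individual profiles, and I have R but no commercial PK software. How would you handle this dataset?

I'd use sparse-sampling noncompartmental analysis, which calculates AUC from the mean concentration at each time. The R package PK does this: auc gives estimates and intervals, and eqv gives the ratio with a Fieller interval. Choose the batch design if groups of rats shared a schedule, because it accounts for repeated samples from the same animal. Report linear trapezoidal AUC from 0 to 24 hours, with a 90% interval on the ratio if the question is comparability.

Take Cmax as the highest mean concentration, with its time as Tmax. For the ratio's interval, resample whole rats within each formulation and schedule about 5,000 times, recalculating the peak each time. With so few rats per schedule, this interval may be somewhat narrow, so label it approximate.

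Don't drop the results below the quantification limit, since that inflates the 24-hour mean. Unless your study plan specifies otherwise, use half the limit, then repeat with zero and the full limit. The ratio will probably barely move. If it does, also report AUC to the last time both groups were fully quantifiable. Use zero at time zero for a single dose, and skip extrapolation to infinity, which would depend on your weakest data.

Keep the three late bleeds at their nominal times, document the deviations and rerun without them. Ten minutes matters at a 15-minute sample, but should have little effect on total AUC or on atenolol's peak, which usually comes a few hours after dosing.

A population model in nlmixr2 is the better alternative if schedules were irregular or you need to predict other doses. It handles actual times and censored results directly, but requires more assumptions.

Fix these rules before calculating ratios, and plot individual points over the mean curves to see whether one rat drives the peak. Warn the project lead that intervals may be wide, and that including 1 does not demonstrate equivalence.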